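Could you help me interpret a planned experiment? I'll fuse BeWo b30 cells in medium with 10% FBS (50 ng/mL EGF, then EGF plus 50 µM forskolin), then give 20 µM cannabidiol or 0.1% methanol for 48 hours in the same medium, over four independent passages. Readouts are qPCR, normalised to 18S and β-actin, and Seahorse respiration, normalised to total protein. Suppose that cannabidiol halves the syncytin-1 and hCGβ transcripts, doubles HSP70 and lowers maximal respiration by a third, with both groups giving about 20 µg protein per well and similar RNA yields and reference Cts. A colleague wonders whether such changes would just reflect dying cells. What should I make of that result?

Let's draw what dying cells would give us. Cannabidiol at 20 µM can be toxic, particularly without serum, but our 10% FBS binds much of it. If cell loss explained a one-third fall in respiration, we would expect roughly 13 µg protein against 20 µg, with less RNA, and normalisation would largely cancel the fall. Instead, protein, RNA yield and reference Cts all match.

Could dead cells stay attached and pad the protein? We would need about a third of the material to be respiring negligibly while retaining its protein and RNA through washes. That is unlikely, because dead cells leak, detach and degrade their transcripts. Nor would simple loss halve two transcripts relative to β-actin while doubling another, since inducing HSP70 takes living cells.

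So we should read this as altered function in surviving cells: cannabidiol lowers syncytial marker expression, induces a stress response and reduces maximal respiratory capacity. A little death is possible, but it would not account for changes this large. The markers could be falling as a consequence of that sublethal stress, and we would describe them as reduced expression, since we have not measured fusion itself.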